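When poplar veneers are hot-pressed into laminated veneer lumber with citric acid as the only binder, a treated face bonds well to an untreated one, but two equally treated faces delaminate severely. Coating both mating faces, as you would with many glues, is therefore the wrong default. The evidence against it is only a brief, unquantified observation.

Why the two-face joint fails is unknown. Giving each face a full coat also doubles the acid in the joint, so either the placement or the quantity could be responsible. Don't count on half a coat on each face being safe, or on a heavier coat on one face. A single coat at the dose below works whichever explanation is right.

These settings work for five plies of 2–3 mm poplar, although they are not established as the best.

1. Spray 50% aqueous citric acid on one face of each of four sheets, at about 134 g of solution per square metre. Mark those faces, and leave the fifth sheet untreated.
2. Dry the veneers at 60 °C for 6 hours.
3. Stack the four sheets with the treated faces upward and the grain parallel, then put the untreated sheet on top. Every joint now has exactly one treated face.
4. Press at 180 °C for 20 minutes in all, applying 1.5 MPa for 5 minutes, 3.0 MPa for 10 minutes, 1.5 MPa for 2.5 minutes and 0.5 MPa for 2.5 minutes.

This pressing is harsher than is usual for laminated veneer lumber, and raises density by about a quarter. Dark brown bond lines are normal. Inspect the joints for delamination and test dry glue-line shear. Expect nearly three times the 1 N/mm² minimum of EN 314-2. If plies separate, check for a flipped sheet before changing the recipe.

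Whether the one-face rule holds for other species, or for binders that blend citric acid with other reactants, is not established, and neither is the wet strength of the bond. Whatever your stock, press one-face and two-face trial panels identically and compare their delamination and dry shear. If you want to coat both faces, include panels with the single dose split between them, to separate placement from quantity.

Unless your own panels show that two coated faces bond equally well, make every joint from one treated face and one untreated face.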